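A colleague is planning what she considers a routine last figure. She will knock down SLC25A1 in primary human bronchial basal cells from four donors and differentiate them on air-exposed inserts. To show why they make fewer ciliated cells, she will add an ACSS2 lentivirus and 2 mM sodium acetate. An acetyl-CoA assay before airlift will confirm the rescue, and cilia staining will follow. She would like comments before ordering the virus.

She should order an SLC13A5 virus instead. In these knockdown cultures, ACSS2 with added acetate leaves even fewer ciliated cells than the knockdown does. Her early assay would hide the trouble, because ACSS2 really does increase total acetyl-CoA in basal cells. The two enzymes ACSS2 and ACLY might feed different pools, or excess ACSS2 might be damaging, but neither explanation is proven.

The rescue that works replaces citrate itself. Basal cells have very little SLC13A5 to bring it across the plasma membrane, so she needs both the transporter and citrate in the medium. For each donor, she should grow scramble cells, untreated knockdown cells, and SLC13A5-expressing knockdown cells with and without citrate.

Her early assay should now verify a rise in intracellular citrate. The evidence for rescue comes about three weeks after airlift, from ciliated area and FOXJ1 mRNA. She can expect the combination to recover part of the loss and the transporter alone to recover none. I recommend going ahead with those four groups.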